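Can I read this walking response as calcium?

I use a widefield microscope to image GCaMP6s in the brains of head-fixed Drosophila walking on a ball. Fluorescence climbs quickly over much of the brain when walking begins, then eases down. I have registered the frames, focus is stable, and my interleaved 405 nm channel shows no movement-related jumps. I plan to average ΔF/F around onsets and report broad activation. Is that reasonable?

Your animals are flies, so there are no vessels full of red blood cells in the light path. In mice imaged through cleared skull, hemoglobin absorption can create a quick rise and slow fall at running onset, even after 405 nm correction, which makes matched GFP animals necessary. That cause is absent here, and you have already checked motion. Go ahead with ΔF/F = (F − F0)/F0, using the rest period before each bout for F0. Average within each fly and then across flies, and report the walking-related calcium increase.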